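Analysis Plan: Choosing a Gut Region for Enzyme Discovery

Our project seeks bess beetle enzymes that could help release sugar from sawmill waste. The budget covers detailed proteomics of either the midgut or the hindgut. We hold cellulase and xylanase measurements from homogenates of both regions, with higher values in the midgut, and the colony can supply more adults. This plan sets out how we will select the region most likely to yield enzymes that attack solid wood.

Selection will rest on new measurements of luminal activity. The existing values include epithelial enzymes, which probably finish off soluble fragments without contacting wood. These can make up most of a midgut's activity and could direct our whole budget to the wrong region.

We will open each compartment from weighed beetles in cold buffer at its luminal pH, cutting the peritrophic membrane too. Contents will be rinsed away from the unscraped wall before either is disrupted. Both fractions will yield a supernatant and a detergent extract of the pellet, since enzymes can cling to wood.

Each blank-corrected rate will be multiplied by the ratio of extract volume to assayed volume and divided by pooled body mass. We will sum the extracts, combine anterior and posterior hindgut, and compare luminal totals within replicates. The region that consistently leads will supply its contents for proteomics.

Little is known about how widely wall activity distorts such rankings, so we will report each region's luminal share. Before committing funds, we will confirm that wall plus lumen roughly matches intact segments from additional beetles.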